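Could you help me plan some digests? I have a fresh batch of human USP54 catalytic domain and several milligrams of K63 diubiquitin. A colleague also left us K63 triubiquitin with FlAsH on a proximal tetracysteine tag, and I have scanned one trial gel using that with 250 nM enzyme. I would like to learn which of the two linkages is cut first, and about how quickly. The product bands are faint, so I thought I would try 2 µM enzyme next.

The bands on your scan arise because only fragments that retain the labeled end fluoresce. Their sizes locate the cut, while their growth reflects how well the enzyme works in the presence of that label. FlAsH impairs USP54, so your gel probably understates cleavage, and going to 2 µM would mask this. The size of the effect is not established, nor is it clear whether bound or free dye is responsible. I would spend your diubiquitin on a new substrate.

Begin with an acceptor ubiquitin in which a short, single-cysteine tail replaces the final glycine, restricting it to the proximal position. Incubate a tenfold excess with 180 µM diubiquitin, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C. When the diubiquitin is gone, recover the trimer by cation exchange.

Give it 1.1 equivalents of TAMRA–maleimide for an hour at room temperature in PBS containing 1 mM TCEP. Stop with 5 mM DTT, dialyze, and finish with size exclusion.

Now do the essential control. Settle your enzyme concentration on unlabeled trimer, then compare labeled and unlabeled digests by Coomassie under the same conditions. If the labeled one lags, find out why by testing tagged trimer without dye, and unlabeled trimer with free dye added.

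For the measurement, 300 nM USP54 and 3 µM substrate are good starting values, in PBS with 5 mM DTT at room temperature. Take a zero sample and others between 1 and 60 minutes, including some while little has reacted. Resolve them on a 4–12% Bis-Tris gel and scan for TAMRA before staining.

Expect early fluorescent monoubiquitin alongside dark diubiquitin, meaning the proximal linkage went first. Early fluorescent diubiquitin would mean the distal one did. Diubiquitin will linger because it is cut more slowly. Lastly, fit the fraction of trimer left to exp(−k_obs·t), and quote k_obs as an apparent rate.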